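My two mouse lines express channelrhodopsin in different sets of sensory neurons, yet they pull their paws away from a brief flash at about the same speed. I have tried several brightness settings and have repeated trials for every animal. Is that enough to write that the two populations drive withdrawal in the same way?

No, because you have varied brightness but not time course. Sudden light makes afferents fire together, which can conceal differences that a slow rise reveals. Counterbalance your flashes with at least seven linear ramps per mouse, rising from zero over 15 s, identical across lines and ending at withdrawal. Keep nonresponses as censored observations. Compare the lines on each animal's median ramp latency and its coefficient of variation (SD/mean), since consistency can differ as well as speed. Support comes from few lines, so only running both waveforms will tell you about yours.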